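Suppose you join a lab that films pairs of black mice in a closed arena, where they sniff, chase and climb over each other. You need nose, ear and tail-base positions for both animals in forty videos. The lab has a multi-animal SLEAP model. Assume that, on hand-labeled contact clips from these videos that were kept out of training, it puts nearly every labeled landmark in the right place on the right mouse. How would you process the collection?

You would run the SLEAP model. Let us go through the reasoning, because a very similar job can call for much more work.

When look-alike mice crowd together, multi-animal DeepLabCut drops keypoints. If the group is fixed and stays in view, you can recover more correct points by fixing identity swaps, drawing two colored markers per mouse onto the video, and training a single-animal EfficientNet_b0 project with separate body parts for each individual. That costs you manual correction and a second model, and it sometimes increases misplaced points. It is worth trying when missing points are your main error.

Now look at what we were given. This model already gets nearly every labeled landmark right, during contact, on clips it never trained on. The word "labeled" matters. Had I said that nearly every predicted point was right, you would know little, since a tracker can earn that score by skipping all the hard points. Here the score is correct points divided by all true points, so omissions already count against it. There is very little left to recover. Besides, the marked workflow doesn't always beat multi-animal SLEAP, and moving to SLEAP's own single-animal mode doesn't reliably help.

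So proceed in the ordinary way. First, record the held-out contact score, with separate counts of misplaced points and wrong identities, so that readers can see how the tracker performs. Second, run the same model with the same settings on all forty videos. Third, proofread the tracks and correct any identity swaps, as you would with any social recording. Finally, export the nose, ear and tail-base coordinates for each mouse.

A tracker that scores well enough during contact has passed the test that counts for this job. Keep multi-animal SLEAP and get on with the analysis.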